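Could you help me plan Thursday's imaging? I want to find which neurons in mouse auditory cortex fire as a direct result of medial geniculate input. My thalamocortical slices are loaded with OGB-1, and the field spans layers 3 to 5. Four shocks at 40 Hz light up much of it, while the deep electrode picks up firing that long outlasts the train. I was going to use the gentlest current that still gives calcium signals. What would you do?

Keep the current strong and change the bath. That prolonged firing is an UP state, which in auditory slices often takes less current than direct spiking. Gentle shocks would leave you a few erratic responders, while strong ones in normal ACSF mostly reveal network activity. Evidence for this ordering is limited, so test it by stepping through intensities.

Find a current that evokes UP states on consecutive trials in normal ACSF. Leave it set, and switch to phosphate-free, sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. Proceed only when UP states are gone and the early field potential is preserved. If bursts survive, reduce the current and test both baths again.

In the new bath, average nine or more burst-free trials, counting cells with ΔF/F above three baseline standard deviations over about 130 ms. Patch several to verify latency under 10 ms and jitter under 1 ms. Confirm recovery after washout, then add CNQX plus APV to reveal antidromic cells. Expect a sparse map that may miss some targets, since extra divalents raise spike threshold.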